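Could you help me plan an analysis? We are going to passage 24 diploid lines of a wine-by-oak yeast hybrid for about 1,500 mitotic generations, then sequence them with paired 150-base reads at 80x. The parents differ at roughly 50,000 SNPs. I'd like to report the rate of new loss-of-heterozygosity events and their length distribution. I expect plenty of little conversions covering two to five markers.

Require at least ten supporting SNPs before a tract enters either result. Your little conversions are in the range where, in S288c/YJM789, diploid calls sometimes differ from those of the line's own spores despite ample depth and careful mapping. Tracts with ten or more survive that comparison.

1. Call newly homozygous runs at markers heterozygous in the ancestor, and record their SNP counts. Even a tract under 100 bp qualifies if it holds ten.

2. Divide the qualifying events by 24 × 1,500 generations, and take lengths from the same set.

3. Repeat with a two-SNP minimum to learn how much your conclusions depend on small tracts.

4. Find out how well ten transfers to your cross and pipeline, where the best value might be higher or lower. For around ten small tracts and a few larger ones, either sequence a complete tetrad and look for 4:0 segregation, or Sanger sequence the line and its ancestor.

5. Include any small tracts that pass, and check a bigger sample before reducing the minimum.

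Real events will be among those excluded, so put the remainder in a candidate table. Make your headline figure the rate of events spanning ten or more SNPs, and label it that way.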